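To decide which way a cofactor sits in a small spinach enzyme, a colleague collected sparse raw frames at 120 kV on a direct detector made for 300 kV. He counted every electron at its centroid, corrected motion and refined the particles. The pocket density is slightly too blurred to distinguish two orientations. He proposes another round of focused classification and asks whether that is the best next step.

Recount the frames first, adding 1/N to each pixel of events covering N ≥ 5 pixels and keeping centroids for the rest. At this voltage, weak tails, probably backscatter, pull large events' centroids off target, and classification cannot undo that. Brightest pixels locate them better, but even spreading does best by suppressing their high-frequency noise. He should then restart from motion correction, since a small particle may gain mostly through better alignment. The rule rests on one detector model, so he should confirm that half-map agreement improves before judging the cofactor.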